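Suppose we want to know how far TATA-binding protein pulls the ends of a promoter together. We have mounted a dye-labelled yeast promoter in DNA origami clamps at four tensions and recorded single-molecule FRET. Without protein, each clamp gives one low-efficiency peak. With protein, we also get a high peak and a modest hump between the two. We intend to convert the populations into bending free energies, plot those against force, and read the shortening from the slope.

That slope depends on what you count as bent. Protein and origami together can produce a hump that no protein-free control reveals, and counting it as bent underestimates the shortening. So first measure the same labelled promoter with protein but without origami. If the hump vanishes, yet persists on origami across sequences, proteins and forces, including zero, fit it as a fixed-area background Gaussian. Then calculate ΔG = −RT ln(A_bent/A_unbent) from the other two areas. If it survives without origami or changes systematically with force, leave its area free and investigate.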